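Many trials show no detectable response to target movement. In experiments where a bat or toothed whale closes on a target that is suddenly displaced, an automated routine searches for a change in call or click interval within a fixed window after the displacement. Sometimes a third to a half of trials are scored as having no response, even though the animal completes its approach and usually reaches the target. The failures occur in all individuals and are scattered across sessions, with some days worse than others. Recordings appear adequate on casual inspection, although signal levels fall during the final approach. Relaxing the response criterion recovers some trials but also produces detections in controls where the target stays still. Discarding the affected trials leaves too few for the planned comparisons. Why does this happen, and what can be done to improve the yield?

The likeliest cause is that the routine loses the faint calls or clicks of the final approach. One missed click doubles an interval, and an echo counted as a click splits one. These errors swamp real responses, so relaxing the criterion also triggers detections in controls. Daily differences in noise or sensor placement would explain the bad sessions.

To check, mark the signals by hand in about 20 failed trials, 20 successful ones and 20 controls, blind to category. Plot the automatic and manual intervals alongside measured target movement, and work through these possibilities in order:

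- If automatic intervals jump to two or three times the manual ones, signals are being missed. Use band-pass filtering with an adaptive threshold or matched filter, and in future record from a tag or beside the target, with an extra high-gain channel.
- If failures cluster at particular ranges, the normal approach pattern may hide the response, especially at the transition to the buzz. Measure departures from control approaches at the same range, and trigger displacements at a fixed distance.
- If failures follow small, slow or sideways movements, the range may change too little to require an adjustment. Use a fast, repeatable displacement away from the animal.
- If changes fall outside the window, check synchronisation and time the window from actual target movement, ideally from the turn in echo range if you have tag audio. A slack line can trigger a target's accelerometer before the echo changes, opening the window too early. Set the window's length on pilot data.

If the intervals are accurate and still show nothing, examine signal level, head aim and body acceleration. Some trials will truly lack a response, since an animal can reach the target without altering its timing.

After reprocessing, set the criterion to give about 5% false detections in controls assigned sham displacement times, and verify it on controls not used for tuning.

Should the yield remain low, align all adequately recorded trials on displacement and compare their interval trajectories with controls, allowing for individual and session. This uses responses too weak to detect singly and avoids the bias of keeping only strong responders. Report response probability separately from latency.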